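Seeing few stained cells, you might decide that a blood sample holds few tumour cells. But directly labelled antibodies against the marker cytokeratin miss most cells that make little of it. The stain passes validation on a bright cell line, while dim cells need amplification to be counted.

Now take an antibody that identifies one variant of the receptor CD16A on donors' killer cells. An engineered line can carry that very variant and barely stain, probably because its receptors are sparse, so it gets misclassified. Both tests have a detection floor, and a difference of degree across that floor passes for a difference of kind.

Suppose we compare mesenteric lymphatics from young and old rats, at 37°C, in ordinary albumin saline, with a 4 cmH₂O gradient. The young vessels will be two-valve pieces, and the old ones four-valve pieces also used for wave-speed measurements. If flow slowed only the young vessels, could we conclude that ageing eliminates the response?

Notice that a single test setting is serving two unlike preparations. It may carry one over its threshold and leave the other, equally capable, at baseline. Our short pieces are the bright cells, and our long pieces the dim ones, though here the shortfall is probably in the stimulus: more resistance means less shear. We would credit age with something that length can produce, so our first repair is to equalise the specimens.

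Healthy three- and four-valve segments hardly ever show inhibition under these conditions, whereas most two-valve segments show it. So cut both groups to two valves. If you must have long pieces, give both groups 1 mM L-arginine in the lumen, which brings out an enhanced response in most healthy vessels. And when you ask about nitric oxide, remember that this supplement often beats 100 µM L-NAME. Apply that blocker for 20–30 minutes to a separate set of short, unsupplemented vessels.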